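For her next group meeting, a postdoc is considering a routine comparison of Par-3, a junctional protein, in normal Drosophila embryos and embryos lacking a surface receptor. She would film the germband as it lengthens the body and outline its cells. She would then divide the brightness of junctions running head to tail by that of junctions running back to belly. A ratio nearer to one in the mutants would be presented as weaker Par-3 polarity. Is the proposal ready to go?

A measurement tied to fixed axes responds to polarity's direction as well as its strength. A strongly polarised cell turned by 45° can light both junction classes equally.

For myosin in the early fly germband, alignment differences exaggerate the gap in axis-projected polarity between normal embryos and twist mutants, though the outcome isn't uniform across labs. That result hasn't been established for Par-3, this mutant or orientation ratios. If it applies, her slide would present turned polarity as weakened polarity, so she should check.

With imaging matched and movies synchronised to extension onset, she should exclude pixels within 2 pixels of vertices and unstretch elongated cells. She should then extract each cell's period-2 Fourier component of perimeter intensity before averaging. This yields an amplitude and an angle. Using embryos as replicates, she should plot her ratio beside amplitude, its rate of change over ±1 minute, and absolute deviation from Par-3's normal axis.

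If the gap fades in amplitude while angles differ, she should present an alignment effect with amplitude confidence intervals. If amplitude or its rate differs, she should next measure Par-3 density on the normally enriched junctions.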